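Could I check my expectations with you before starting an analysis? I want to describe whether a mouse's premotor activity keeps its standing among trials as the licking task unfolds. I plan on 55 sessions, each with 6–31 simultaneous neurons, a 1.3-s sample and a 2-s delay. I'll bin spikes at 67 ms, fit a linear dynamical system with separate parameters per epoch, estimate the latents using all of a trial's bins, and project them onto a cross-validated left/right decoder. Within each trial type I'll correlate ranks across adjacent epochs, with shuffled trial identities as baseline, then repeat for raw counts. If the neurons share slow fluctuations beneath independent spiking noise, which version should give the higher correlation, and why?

Start with the raw counts. A neuron firing at 10 Hz gives only about 0.7 spikes per bin, so even after averaging within an epoch, counting noise will reorder trials. That noise is independent between epochs and pulls the correlation towards zero. The model pools across neurons and time, recovering more of the slow component that actually preserves rank.

I do wonder about using all the bins, since estimates on either side of a boundary then share some spikes, and shuffling trial identities won't remove that contribution. Could it mislead you about the direction? It pushes the same way as denoising, and the smoother carries information far only where the fitted dynamics are persistent, which under your premise they really are. It can add to the gap, so the coefficient describes the smoothed estimates, but the advantage would be expected without it.

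The latent projection should give the higher correlation, with raw counts lower and shuffles near zero, because it suppresses independent spiking noise while retaining each trial's slow shared fluctuation.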